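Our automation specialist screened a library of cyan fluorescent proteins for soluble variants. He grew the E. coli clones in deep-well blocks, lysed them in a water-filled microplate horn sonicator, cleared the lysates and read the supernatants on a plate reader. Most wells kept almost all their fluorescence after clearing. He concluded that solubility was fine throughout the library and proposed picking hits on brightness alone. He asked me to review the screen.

The screen shows that these proteins are extractable by sonication, but leaves their solubility undetermined. A plate horn delivers ultrasound just as a probe does, and it too can disperse aggregates into the cleared lysate. Because aggregated fluorescent protein can be bright, choosing on brightness will not remove the bad clones.

He should regrow the candidates together, with mEGFP and empty-vector wells, and replace the horn with gentle detergent lysis. That means suspending the cells in B-PER at 4 mL per gram and rocking for 15 minutes at room temperature. The 10-minute spin needs more than 20,000 × g, so he should transfer to tubes if his plate rotor cannot reach that. He should then bring each pellet to the volume of its supernatant with B-PER, read both, subtract background and sort by supernatant/(supernatant + pellet). Poor mEGFP extraction would point to unbroken cells.

The size of the bias is unknown, and laboratories disagree about it. Running a few divided cultures through both procedures will show whether it matters on his instrument.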